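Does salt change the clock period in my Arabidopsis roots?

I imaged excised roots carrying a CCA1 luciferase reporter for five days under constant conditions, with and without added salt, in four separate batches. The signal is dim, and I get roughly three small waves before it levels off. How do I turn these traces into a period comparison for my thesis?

Most people would fit a cosine and run a t-test. With three small waves, however, the choice of estimator can decide whether salt appears to lengthen or shorten the period. The likely reason is that the waves change shape as they fade. If your roots share that distortion, a biased answer can still have a tiny p-value.

Detrend and smooth all traces identically, and choose a single time window. For every root, fit a damped cosine, then also measure the average time from peak to peak, trough to trough, upward mean-crossing to upward mean-crossing, and downward to downward. Keep five columns and never average across them. Another sinusoidal fitting package is a poor substitute because it assumes the same shape.

Compare salt with control in each column by shuffling labels within batches 10,000 times, with Bonferroni correction. Matching signs support a direction. Opposing significant results mean your thesis should say that no consistent change could be established.

Evidence for such reversals is limited, and your roots may show none. The five columns will let you check.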